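In budding yeast proteasomes, deleting only the last residue of an ATPase's HbYX tail can make a stabilizing tail look dispensable. Added to cell extracts, the chaperone Nas6 separates regulatory and core particles when Rpt3 or Rpt5 lacks its last residue, yet the equivalent Rpt2 mutant can appear as resistant as wild type. Deleting the whole Rpt2 motif reveals dissociation, though visibly less than for the other two tails.

Nas6 sensitivity reflects a weakened interface between the particles. The shortened Rpt2 tail may still grip its pocket through its tyrosine, or its defect may simply fall below detection. Either way, delete all three residues before concluding that a tail does not contribute. This takes no more work, and in budding yeast each full deletion leaves enough 26S to assay, although Rpt3 mutants with either deletion accumulate free particles even before treatment.

A workable recipe is to prepare extracts in 50 mM Tris-HCl pH 7.5, 5 mM MgCl2, 10% glycerol and 1 mM ATP, add 0, 0.1 or 1 μM Nas6, and immunoblot 4% native gels. Peptidase activity alone can understate assembly. Keep ATPγS as a protection control, because adding it before Nas6 almost abolishes dissociation even with full deletions. Use Rpn14 as the negative control protein, since Hsm3 dissociates even wild type.

In any system, a negative result from a partial deletion cannot show that the whole motif is dispensable, so make the full deletion your default. With different tail sequences or pockets, do not assume that the same tail will mislead or that a Nas6 homolog will expose the defect. In other organisms or sensitized backgrounds, first check viability and 26S levels, and keep a milder or conditional allele in reserve.

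To resolve an existing negative result, compare both deletions, wild type and a known sensitive mutant at 0, 1 and 10 μM Nas6. If only the full deletion responds, use it. If both respond, either serves at the effective dose. If neither responds while the sensitive control does, measure affinity or gating before calling the motif dispensable.

The one-residue deletion is enough to reveal Nas6 sensitivity for yeast Rpt3 and Rpt5. Keep it whenever it already gives a clear defect, or when your question concerns the terminal residue itself. Otherwise, delete all three.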